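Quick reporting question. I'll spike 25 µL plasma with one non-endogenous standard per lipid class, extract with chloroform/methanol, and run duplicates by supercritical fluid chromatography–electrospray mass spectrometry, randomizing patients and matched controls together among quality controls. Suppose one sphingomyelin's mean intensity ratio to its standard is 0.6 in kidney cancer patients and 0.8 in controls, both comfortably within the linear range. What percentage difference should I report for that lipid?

The ratio tracks concentration as long as your sphingomyelin and its standard fare proportionally alike in both groups, so it's worth following them through. The native lipid starts in lipoproteins while the standard arrives in solution, and some of either could remain in the protein interface or on the tube. However, chloroform/methanol disrupts lipoproteins and recovers sphingomyelin well, and the lipid is stable under ordinary handling. Losses after mixing largely cancel against the standard, and a constant recovery difference between the two cancels between groups. To create your result, relative recovery would have to be a quarter lower in patients alone, which is implausible.

At the electrospray source, patient plasma could suppress ionization differently or divert more signal into sodium adducts. In the usual class-based supercritical separation, though, the standard elutes with or very near the analyte and shares those effects. Both means are in the linear range, and randomization spreads drift across the groups. Any fixed difference in response factor also cancels.

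At the detector, your peak can pick up the M+2 isotope of the sphingomyelin with one more double bond. That amounts to roughly 10–15% of the neighbour's main peak, so it matters chiefly for a minor species beside a much larger one. Routine isotope correction handles it, and nothing here points to a problem.

Report that this sphingomyelin is 25% lower in patients than in controls: (0.6 − 0.8)/0.8 = −25%, or a fold change of 0.75. Name the controls as the reference, and give the confidence interval based on individuals, with duplicates averaged.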